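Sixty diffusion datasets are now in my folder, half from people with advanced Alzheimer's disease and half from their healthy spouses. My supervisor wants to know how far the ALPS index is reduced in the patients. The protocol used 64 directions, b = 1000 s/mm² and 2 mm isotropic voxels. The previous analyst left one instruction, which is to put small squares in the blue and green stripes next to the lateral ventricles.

What else could make the spouses score higher? The index rewards any left–right diffusion, including diffusion along axons that cut across those stripes. A square can contain such axons and still have perfect colour and typical FA. The inflation may approach a tenth in healthy older brains yet be only a few percent after severe degeneration, which would exaggerate our gap.

Before drawing anything, then, I should black out every colour FA voxel whose middle-to-smallest eigenvalue ratio, λ2/λ3, is greater than 1.8. The evidence behind that figure is slim. I want to see it darken familiar crossings and spare orderly tracts in several scans before I commit.

Working from coded files, I can then find the ventricle-body slice with the most distinct stripes and fit four 2 × 2 squares, one per stripe per side, wholly outside dark voxels and lesions.

A separate pass following the old instruction gives my supervisor both estimates. If the gap narrows with masking, fibre architecture may explain some of it. I must add that the mask misses shallow crossings and can trim true perivascular signal.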